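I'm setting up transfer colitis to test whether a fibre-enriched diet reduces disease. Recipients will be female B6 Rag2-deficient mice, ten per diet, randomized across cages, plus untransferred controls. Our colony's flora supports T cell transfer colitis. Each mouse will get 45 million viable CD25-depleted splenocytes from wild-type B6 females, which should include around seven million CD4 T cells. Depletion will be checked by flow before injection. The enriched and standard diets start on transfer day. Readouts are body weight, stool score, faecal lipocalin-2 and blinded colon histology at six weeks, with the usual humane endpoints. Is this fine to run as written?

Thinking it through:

Permissive flora removes a common cause of failure, and female B6 donors and recipients avoid any meaningful histocompatibility problem. Ten mice per diet is reasonable provided each diet spans several cages. Starting the diets at transfer tests prevention, and the readouts suit that aim.

The inoculum needs more thought. Conventional transfer colitis uses about half a million purified naive CD4 cells, which expand extensively in an empty host with almost no regulation. Seven million CD4 cells might seem to promise stronger disease, but CD25 depletion does not remove all regulatory cells. An appreciable minority of splenic Foxp3-positive cells express little or no CD25. If they make up just two percent of the transferred CD4 population, each mouse receives 140,000, and they can expand and regain CD25 after transfer. That is on the scale of deliberately protective cotransfers. A flow check for CD25 would look clean while missing them.

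The excess of effector cells might still overcome this regulation. However, a large inoculum fills the empty compartment faster, limits the expansion of individual flora-reactive clones, and supplies IL-2 that supports regulatory cells. The accompanying B cells and CD8 cells make the procedure closer still to general immune reconstitution. The likely result is mild, delayed or absent colitis at six weeks, leaving little for fibre to reduce. Complete protection is uncertain, but the untransferred controls would do nothing to rescue the comparison.

The experiment should therefore not run as written. Replace the splenocytes with about 400,000 to 500,000 sorted CD4-positive, CD25-negative, CD45RB-high cells per mouse, and confirm on a stained aliquot that Foxp3-positive contamination is minimal. The diets and readouts can stay as planned.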